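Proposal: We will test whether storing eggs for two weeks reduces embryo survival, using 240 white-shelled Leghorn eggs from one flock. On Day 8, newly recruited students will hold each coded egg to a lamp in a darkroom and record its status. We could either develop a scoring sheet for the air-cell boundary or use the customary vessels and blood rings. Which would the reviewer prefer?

Review: Beginners will be judging life by a fine feature seen through a shell, so I considered whether they might mistake poor visibility for death. That happens with photographs of pigmented, spotted eggs, where living embryos get rejected for showing no vessels, probably because the markings and the image obscure them.

Your students, however, will be looking directly through white shells, and can rotate each egg against the light. These are the conditions for which the poultry rule was made, and by Day 8 the vessels are conspicuous. Use the customary method, recording a branching red network as alive, a blood ring as dead, and a clear egg as showing no development.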